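Is the largest dose always the surest test?

An oily peptide placed in a well in agar can hold back the surrounding bacteria at a small dose, while a much larger dose produces no clear ring at all. The reason for this reversal remains unknown.

Flavonols, a group of plant compounds, can suppress Staphylococcus aureus in broth over just one or two doubling dilutions. Above that window the bacteria grow again, possibly because the compounds aggregate. Both examples involve poorly soluble substances whose useful range has an upper end.

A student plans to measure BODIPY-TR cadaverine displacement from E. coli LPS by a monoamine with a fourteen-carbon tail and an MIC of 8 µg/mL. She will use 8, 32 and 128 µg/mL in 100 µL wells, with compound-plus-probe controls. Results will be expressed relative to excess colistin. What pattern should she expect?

| Part | Peptide | Flavonol | Her assay |
|---|---|---|---|
| Greasy agent | Peptide | Plant compound | Monoamine |
| Readout | Clear ring | Suppressed growth | Fluorescence |
| High-dose error | "Inactive" | "Inactive" | "Weak binder" |

The match suggests that her upper doses may read lower than her first. It supplies neither a mechanism nor a turning point, which must come from knowledge of this assay.

Monocationic amphiphiles can give about 40% of the colistin response at only a quarter of their MIC, peak near the MIC, and decline from about twice it. Released probe is probably quenched in micelles containing both compound and LPS. This can happen below the compound's own critical micelle concentration, with clear wells and normal LPS-free controls.

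She should use 1, 2, 4 and 8 µg/mL instead. If the curve peaks early, she should shift the series down, and if it is still small and rising, extend it in twofold steps.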